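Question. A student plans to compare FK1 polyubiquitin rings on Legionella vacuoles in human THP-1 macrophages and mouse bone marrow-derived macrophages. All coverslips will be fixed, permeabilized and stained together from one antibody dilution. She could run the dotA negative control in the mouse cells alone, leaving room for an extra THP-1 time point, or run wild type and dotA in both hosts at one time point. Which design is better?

Model answer. Variation between staining batches does not decide the matter, because everything is stained together.

The first design assumes that a detection test passed in one setting holds in another. Yet visibility depends on contrast, and a signal that is distinct on a dark field may vanish on a bright one. Because FK1 also labels the cytosol, each host supplies its own field. If that of THP-1 is bright, missed rings would be mistaken for poor recruitment, and another time point could simply repeat the error.

This is only a possibility for THP-1. Mouse macrophages and human U937 cells can usually be read intact, at roughly 55–80% positive, and laboratories disagree over masking even in U937.

She should choose the second design, which lets her find out. She should image intact cells under the same unsaturated conditions, look at the cytosol, and ask whether wild type is readily distinguished from dotA within each host. If so, she can count them as they are. If bright cytosol obscures the wild-type vacuoles, she should withhold any claim of reduced recruitment, prepare postnuclear supernatants from both hosts, and stain the vacuoles after spinning them onto coated coverslips.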